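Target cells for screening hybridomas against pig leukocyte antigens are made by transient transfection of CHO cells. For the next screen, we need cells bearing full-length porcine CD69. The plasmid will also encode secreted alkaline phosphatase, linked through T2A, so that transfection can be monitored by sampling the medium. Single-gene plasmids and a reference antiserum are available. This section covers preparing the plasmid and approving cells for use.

1. **Look up the antigen's topology.** CD69 is type II, and such proteins can lose nearly all surface expression when they follow a secreted protein and 2A.
2. **Clone CD69 ahead of T2A and the reporter.** Securing display takes priority over keeping the remnant off the extracellular C-terminus.
3. **Preserve each protein's targeting signal.** CD69 follows the Kozak sequence with its anchor, no added leader and no stop codon. The phosphatase needs its own signal peptide and the final stop.
4. **Also test the reverse order and the single-gene mixture at equal total DNA.** The preference comes from 4-1BBL with IL-12 and is only a hypothesis for this pair.
5. **Require both live-cell staining and reporter activity at about 48 hours.** A strong phosphatase signal could come from cells with no surface antigen, making good hybridomas appear negative.
6. **Confirm hits on cells expressing CD69 alone.** The remnant could alter antibody binding. If binding is weaker with the linked construct, immunoblot for uncleaved fusion protein.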